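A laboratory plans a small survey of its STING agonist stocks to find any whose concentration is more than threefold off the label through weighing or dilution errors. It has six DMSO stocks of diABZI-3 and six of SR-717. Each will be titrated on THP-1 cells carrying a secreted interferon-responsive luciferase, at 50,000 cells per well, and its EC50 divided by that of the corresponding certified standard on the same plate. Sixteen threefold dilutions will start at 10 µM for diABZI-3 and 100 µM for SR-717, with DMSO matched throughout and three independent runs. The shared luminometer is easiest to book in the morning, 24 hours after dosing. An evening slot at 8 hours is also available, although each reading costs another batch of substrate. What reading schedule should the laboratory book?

An EC50 can shift with reading time, so we need to ask whether that shift could make a good stock look bad or hide a bad one. The two agonists may differ in uptake and kinetics, but each stock is compared with the same molecule on the same plate. A stock at one third of its label gives the standard's curve displaced by one dilution step, whenever we read it. Compound decay, depletion by cells and interferon feedback all act equally at equal true concentrations, so they cancel in the ratio.

Could 24 hours leave us without a usable curve? Secreted luciferase accumulates, which should give a stronger signal than at 8 hours. Strong STING activation can kill THP-1 cells and depress the highest points, but any such downturn moves with concentration too, leaving the rising portions comparable.

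Next we check the range. Sixteen points span about 14 millionfold, reaching roughly 0.7 pM for diABZI-3 and 7 pM for SR-717. Typical EC50 values are nanomolar to around a hundred nanomolar for the former and a few micromolar for the latter. SR-717 has less headroom, but its standard would need an EC50 above about 30 µM before a threefold weak stock had its midpoint off the plate. Reading earlier is unlikely to improve that, and a stock too weak to reach the standard's midpoint identifies itself anyway.

Would a second reading buy useful precision? Our threshold is 0.48 log units. With three runs, the ratio would need a standard deviation of about 0.41 log units, or 2.6-fold, for two standard errors to equal that threshold. Same-plate ratios are typically much tighter. This leaves out stocks lying close to the cutoff, but rereading the same wells repeats their pipetting errors and would do little to resolve them.

We can be confident that the evening slot would cost substrate without changing the calls. Book a single morning reading at 24 hours for each of the three runs.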